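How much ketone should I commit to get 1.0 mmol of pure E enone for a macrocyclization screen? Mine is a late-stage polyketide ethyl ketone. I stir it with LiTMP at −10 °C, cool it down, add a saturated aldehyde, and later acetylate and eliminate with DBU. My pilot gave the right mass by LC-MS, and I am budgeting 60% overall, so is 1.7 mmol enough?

Dividing the target by the yield is usual, but it assumes elimination gives only E. Enolizing such ketones above −30 °C can give around 3:1 E/Z, so you would need about 2.2 mmol, plus an allowance for separation. Neither recooling nor more DBU is a dependable cure.

Instead, give the ketone and LiTMP 30 minutes at −78 °C and 20 at just −50 °C, then recool for the aldehyde. That should give almost entirely E, making 1.7 mmol barely sufficient. Substrates vary, so integrate a cold pilot's crude enone vinyl signals before committing.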